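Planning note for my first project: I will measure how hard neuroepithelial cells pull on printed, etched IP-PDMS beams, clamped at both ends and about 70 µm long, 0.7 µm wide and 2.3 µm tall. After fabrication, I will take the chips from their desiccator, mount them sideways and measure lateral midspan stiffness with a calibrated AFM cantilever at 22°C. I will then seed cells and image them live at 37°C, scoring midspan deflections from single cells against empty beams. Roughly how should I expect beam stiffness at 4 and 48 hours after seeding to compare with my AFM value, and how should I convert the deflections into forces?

My starting point is F = kδ, with k = 192EI/L³ for a central load. Taking a modulus of about 15 MPa, from my rough memory of IP-PDMS, I get around 0.5 nN/µm. Measuring laterally by AFM takes care of uncertainty in the modulus and etched width. However, that formula assumes no axial stress, and my calibration only transfers if a dry beam at 22°C is in the same state as a wet one at 37°C.

With both ends clamped, any attempted length change becomes axial stress. The buckling strain is π²w²/(3L²), which for w/L = 0.01 is only 0.03%. A silicone-like expansion of 3 × 10⁻⁴ per degree gives about 0.45% over 15 degrees, while a rigid chip barely expands. That is over ten times the threshold. Cure shrinkage may have left the beams taut, so warming could remove tension that dominated my AFM value, or buckle them outright.

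Immersion adds to this. Silicones absorb little water, but this is an etched photopolymer, and a few hundredths of a percent of swelling would matter. Water should cross the width well before 4 hours, whereas leaching, uptake of medium components and stress relaxation could continue through 48. Empty beams reveal shifts in resting position, but they cannot tell me stiffness.

I therefore expect softening by 4 hours, possibly severalfold, with further drift possible by 48. The size, and even the direction if the beams buckle, depends on prestress I can only guess at, so using the dry value risks badly wrong forces and a false time trend.

I will calibrate cell-free beams by AFM in medium at 37°C after 4 and 48 hours, matching the coating and soaking history. Because stretching stiffens a clamped beam once deflection approaches its 0.7 µm width, I will record full force–deflection curves and read each cell's equivalent midspan force from the time-matched curve.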